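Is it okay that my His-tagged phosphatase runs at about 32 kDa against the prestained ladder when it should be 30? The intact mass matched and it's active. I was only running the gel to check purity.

Yes, that's fine. A 2 kDa difference is well within the normal error of SDS-PAGE. Prestained ladders give only approximate sizes, which shift with the gel and running buffer, and His-tagged proteins often run a little high.

The intact mass is far more accurate, and with that matching and the enzyme active, you have the right protein. If the lane looks clean enough for what you're planning, go ahead and use it.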